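Can a routine preparation change the property you mean to test?

Yeast carrying the adhesion protein Als5p become stickier after just one spin and gentle resuspension, probably because force makes the protein gather into strongly binding patches. An assay on washed cells therefore exaggerates how adhesive they were in the flask.

Cotton seedlings receive reporter genes from bacteria, often helped by a wetting agent. The bacteria, and the wetting agent Silwet, turn on wound-responsive transcription, so apparently normal gene activity may partly reflect the delivery. The mechanisms differ, but both organisms react before measurement starts.

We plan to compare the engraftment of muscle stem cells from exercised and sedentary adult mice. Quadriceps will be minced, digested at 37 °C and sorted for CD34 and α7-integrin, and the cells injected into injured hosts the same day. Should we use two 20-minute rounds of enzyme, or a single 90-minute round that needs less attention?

Here too, responsive cells pass through a procedure on their way to the test. Digestion takes the place of the spin or inoculation, and engraftment that of stickiness or gene activity. This time the reading falls, so both donor groups would look less potent than they are.

Digestion itself activates p38 and JNK, reducing survival and engraftment even in cells that never see a dish. Choose the short rounds, and add inhibitors, since both kinases are already active by 40 minutes.

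1. Prepare buffers on the day. Full strength is 10 µM SB202190 plus 2.5 µM SP600125.
2. Harvest into one-tenth strength, then mince and digest at full strength.
3. At 20 minutes, transfer released cells into ice-cold, full-strength buffer.
4. Give the fragments fresh digestion solution for 20 minutes, then pool.
5. Wash at one-tenth strength, and keep full strength for red cell lysis, staining, sorting and collection.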